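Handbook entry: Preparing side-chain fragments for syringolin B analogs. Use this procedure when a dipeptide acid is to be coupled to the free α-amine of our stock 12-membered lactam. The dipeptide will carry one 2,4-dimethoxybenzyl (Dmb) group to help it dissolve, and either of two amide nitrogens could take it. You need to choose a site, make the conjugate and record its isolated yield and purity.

1. Put Dmb on whichever fragment nitrogen is easier to substitute. The stock lactam is already closed, so this group will never be present during cyclization. Position matters when the ring has yet to be formed by phosphonate olefination. At that stage, Dmb on the lysine ε-nitrogen brings Cbz-protected precursors to roughly 80–90% yield in solution, whereas Dmb on the amide beside the aldehyde stops closure in at least one precursor. Neither effect bears on this coupling.
2. Check that the fragment dissolves in the coupling solvent, since solubility is the reason for including the group.
3. Couple the fragment to the lactam amine under your usual peptide conditions. Follow the reaction by LC-MS so that you do not discard unreacted core.
4. Remove Dmb with TFA and a scavenger, which traps the released benzylic cation. Look for a mass loss of 150 Da to confirm cleavage.
5. Purify and weigh the conjugate, and measure its purity by HPLC. Base the yield on the lactam, because it is limiting, and keep the more convenient Dmb site for repeat batches.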